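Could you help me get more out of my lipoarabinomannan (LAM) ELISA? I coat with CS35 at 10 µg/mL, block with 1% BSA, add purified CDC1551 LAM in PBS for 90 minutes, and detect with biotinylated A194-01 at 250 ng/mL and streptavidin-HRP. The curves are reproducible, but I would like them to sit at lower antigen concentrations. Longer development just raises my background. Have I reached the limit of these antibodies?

Calling this the antibodies' limit would miss a large gain available from the antigen. A third or so of native arabinan termini carry succinate within the epitope, which probably keeps antibodies off. Strip the esters and you can expect saturation at around eight- to tenfold lower concentration.

1. Divide your stock. Add one volume of 0.5 N NaOH to one half and hold it at 37 °C. Two hours is only a conventional starting time, so also sample at 30 and 60 minutes.
2. Neutralize with equimolar acid and desalt. Take the other half through the same steps using premixed acid and base.
3. Equalize the samples by recovered carbohydrate.
4. Run your existing sandwich with twofold dilutions from 12.5 ng/mL, continuing four extra steps for treated material.
5. Divide the native EC50 by each treated EC50, and adopt the shortest incubation giving the full shift.

Don't judge the treatment on directly coated LAM. Base removes the anchor's fatty acids too, so poor adsorption can make it look like a failure. CS35 capture sidesteps that loss. Measure detection limits separately, and treat any benefit in urine or serum as unproven.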